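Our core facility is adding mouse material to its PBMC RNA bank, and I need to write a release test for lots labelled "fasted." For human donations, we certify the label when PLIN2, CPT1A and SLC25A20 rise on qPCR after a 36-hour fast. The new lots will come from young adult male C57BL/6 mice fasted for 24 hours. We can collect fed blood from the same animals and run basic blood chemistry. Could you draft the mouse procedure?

Change the release genes first: certify mouse lots on a decrease in Srebf1, Insig1 and Scd1. These report the repression of SREBP-1 activity that accompanies low insulin. Your human test relies on PPARα targets, and copying it would reject good lots. After 24 hours of fasting, mouse PBMCs have less Plin2 and no clear gain in Cpt1a or Slc25a20.

Then build the procedure as follows.

1. Run a qualification lot. Support for this panel is narrow and experience elsewhere is mixed, so establish that it works in your facility. Set numerical limits from those results, and verify that fed expression sits well above the detection limit.

2. Collect a properly fed reference. Bleed the mice two hours after lights-on, with food available throughout the night. A partly fasted reference can conceal the decrease.

3. Collect the fasted material from the same mice about a week later, ending the 24-hour fast at that same hour.

4. Document the fast independently. Expect weight to drop by roughly 13%, blood β-hydroxybutyrate to reach about 1 mM, and glucose and insulin to decline.

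5. Quantify each transcript. ΔCt is the target Ct less the mean reference Ct, and ΔΔCt is the fasted ΔCt less the fed ΔCt. Report 2^(−ΔΔCt).

6. Decide for the lot as a whole, since individuals with low baselines often show smaller drops. Release it when the physiology fits and all three genes are below one, even if Cpt1a is unchanged or Plin2 is reduced.

7. Hold any lot with fasting physiology but a flat panel. Review baseline feeding, assay sensitivity and cell composition.

Requalify for females, other strains, other diets or other fast lengths, and validate any extra marker in mouse PBMCs themselves, because liver markers may behave differently. State on the certificate that bulk RNA cannot distinguish regulation within cells from changes in cell proportions.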